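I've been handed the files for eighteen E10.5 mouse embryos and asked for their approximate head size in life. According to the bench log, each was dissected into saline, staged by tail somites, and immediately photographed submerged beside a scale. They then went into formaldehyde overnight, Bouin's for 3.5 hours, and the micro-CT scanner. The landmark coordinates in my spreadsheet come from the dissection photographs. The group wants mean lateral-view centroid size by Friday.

I'll calculate centroid size straight from these coordinates and report it as measured. For each head, that means converting pixels to millimetres, finding the centroid, summing the squared distances of the landmarks from it, and taking the square root.

The mention of Bouin's did make me pause. Heads this young can come out of it about a quarter smaller in linear size. Had the landmarks come from the scans, I would have divided by 0.735 as a first estimate. Since labs report mixed results, I would also have checked that factor by measuring the same embryos before and after processing.

But these photographs were taken before any fixative touched the tissue, and nothing that happened afterward can alter them. Dividing here would inflate a sound measurement by about 36%.

That leaves the ordinary work of confirming the scale, checking that the heads lie in a consistent side view, and looking for misplaced points. Then I'll send the mean, standard deviation and somite range, noting that freshly dissected embryos stand in for living ones.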